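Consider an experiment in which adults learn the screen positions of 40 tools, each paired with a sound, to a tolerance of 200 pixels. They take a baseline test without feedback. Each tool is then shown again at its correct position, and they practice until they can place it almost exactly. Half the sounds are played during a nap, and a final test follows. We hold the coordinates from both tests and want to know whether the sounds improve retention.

Use the ordinary score, the final distance from the studied position. The reason follows from how placements arise.

Write the baseline placement as the vector p1 = s + b + e1, where s is the studied position, b is a personal offset left by lenient training, and e1 is response noise. If nothing corrects the offset, the final placement is p2 = s + b + d + e2, where d is the change in memory and e2 is fresh noise.

In that case, p2 − s contains b, and a large b masks sideways changes when the vector is reduced to a distance. Adjusting for baseline error cannot restore direction. The difference p2 − p1 = d + e2 − e1 cancels b, which is why distance between placements suits experiments where people carry their offsets into cueing.

Here, however, participants relearned the correct positions after baseline. They fell asleep with memories close to s, so approximately p2 = s + d + e2. It follows that p2 − s = d + e2, which captures the change we want. By contrast, p2 − p1 = d − b + e2 − e1 would count successful correction as forgetting.

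The analysis therefore runs as usual.

1. Check that cued and uncued tools are balanced on baseline error, which gives a rough indication of difficulty.

2. Compute error = sqrt((x2 − xs)² + (y2 − ys)²) for every tool, where (x2, y2) is its final placement and (xs, ys) its studied position.

3. Average within each participant and condition, and subtract cued error from uncued error.

4. Test these differences against zero, and report their mean with a confidence interval. Positive values mean that cued tools were recalled more accurately.

5. Assess wild guesses by fitting a mixture of a two-dimensional Gaussian centered on s and a uniform density of 1/screen area. Compare between conditions the share of placements for which the Gaussian is more probable.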